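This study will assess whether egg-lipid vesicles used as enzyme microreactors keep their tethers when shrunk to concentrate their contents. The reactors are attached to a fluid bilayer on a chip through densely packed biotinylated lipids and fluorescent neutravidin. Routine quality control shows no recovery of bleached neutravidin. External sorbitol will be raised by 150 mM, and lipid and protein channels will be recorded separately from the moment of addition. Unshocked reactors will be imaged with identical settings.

The primary outcome will be background-subtracted neutravidin intensity, integrated over each frame's adhered area and corrected for photobleaching using the unshocked reactors. A constant total as holes open will support displacement, and a decline will suggest breakage. We will test conservation because existing evidence is limited.

We expect linker-free holes despite the quality-control result, since blisters stretch bonds and move them far more forcefully than thermal motion does. Holes will count as blisters only where they match lipid domes.

The pressure jump ΔΠ should exceed the opening threshold, roughly c√(k·kBT), given bond density c, stiffness k and thermal energy kBT. Contacts should expand without prominent rims around holes, with brightness following initial area divided by remaining adhered area.

We will compare fractional penetration qualitatively with √(D/(RKΔΠ)), and size and spacing with √(αz/K). Here D is gap solute diffusivity, R contact radius, K water permeability, α Darcy mobility and z gap height. Dense packing lowers D and α, favouring small peripheral holes.

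Frames beyond the first few minutes will be analysed separately, because budding and breakage may then occur.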